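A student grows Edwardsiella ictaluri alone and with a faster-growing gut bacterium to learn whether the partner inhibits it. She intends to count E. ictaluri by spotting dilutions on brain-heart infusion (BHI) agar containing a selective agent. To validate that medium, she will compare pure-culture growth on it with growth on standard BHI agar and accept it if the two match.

Question 1. Her reference plate is unsupplemented BHI. Why does that matter for this species?

Answer. E. ictaluri can grow there as patches, with isolated cells failing to form colonies. The probable cause is peroxide, which crowded cells clear together. Both her media could share this defect, so a match would not demonstrate good recovery.

Question 2. How should she prepare and validate the plates?

Answer. Both media need bovine liver catalase at 100 U/mL to restore discrete colonies. She should add it, freshly dissolved and filter-sterilized, to autoclaved agar cooled to 45–50 °C. After incubating at 30 °C until counts stabilize, she divides CFU/mL on selective catalase agar by CFU/mL on nonselective catalase agar. A ratio near one indicates that selection costs little. Controls and co-cultures then go on the same supplemented batch.

Question 3. How can she tell whether her isolate needs the enzyme?

Answer. The observation is limited to a single strain, so she should spot one dilution series with and without catalase. Patchiness that disappears abruptly at the next dilution points to the problem. Equal counts of well-separated colonies mean she can leave it out.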